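A hasty reader of unchanged root counts would say that fluridone has no effect on branching. In fact, seedlings moved onto this inhibitor make more branches along their older root and fewer along the part grown afterwards, and the changes can offset each other.

In silk, one spectral band can suggest that helices point in all directions when they are actually aligned. Two kinds of helix probably share the band and respond oppositely to polarized light. In each case, adding unlike parts erases their behavior.

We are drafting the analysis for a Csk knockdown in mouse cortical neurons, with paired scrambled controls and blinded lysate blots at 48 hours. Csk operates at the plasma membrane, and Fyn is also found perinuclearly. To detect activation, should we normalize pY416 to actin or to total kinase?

| Combined reading | One part | Other part |
|---|---|---|
| Branch count | Older root | New root |
| Silk band | First helix type | Second helix type |
| Lysate pY416 | Membrane kinase | Perinuclear kinase |

The perinuclear pool probably dilutes the response without opposing it. Neither denominator separates the pools, so either analysis can miss real activation at the membrane.

Change the harvest to allow a better ratio. Surface-label intact cells with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, quench, and lyse in 1% Triton X-100 with phosphatase inhibitors, omitting SDS to preserve kinase binding to surface proteins. Calculate streptavidin pull-down pY416 over input pY416, divide each knockdown value by its control, and test the results against one.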